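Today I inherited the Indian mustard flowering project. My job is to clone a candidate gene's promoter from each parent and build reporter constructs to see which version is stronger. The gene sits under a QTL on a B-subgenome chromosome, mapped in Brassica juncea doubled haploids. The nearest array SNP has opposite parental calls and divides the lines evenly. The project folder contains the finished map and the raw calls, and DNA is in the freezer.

I am assuming there are two B promoters to clone. Mustard is allotetraploid, so that SNP might segregate just as neatly if one parent lacked the segment and the probe read its A homoeologue. I cannot tell without checking. I will restore the rejected markers in physical order and look for a run failing in one parent and the same half of the progeny. I will also sequence a parental amplicon shared by A and B, spanning diagnostic bases. Mixed peaks in both parents would support cloning. A-only peaks would suggest that one intended promoter does not exist.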